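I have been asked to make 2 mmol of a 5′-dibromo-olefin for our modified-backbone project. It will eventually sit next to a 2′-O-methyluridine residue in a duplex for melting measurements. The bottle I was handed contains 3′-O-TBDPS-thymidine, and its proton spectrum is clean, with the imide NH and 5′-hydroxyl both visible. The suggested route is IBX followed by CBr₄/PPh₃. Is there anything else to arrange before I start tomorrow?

This sequence can fail when the nucleoside being oxidized is 2′-O-methyluridine or 2′-fluorouridine. Their uracil may react with the aldehyde, so they need N3 benzoylation first. My substrate is thymidine, which works with its base unprotected, and its eventual neighbor is not in the flask.

I will go ahead with IBX (2.5 equivalents) in acetonitrile for two hours at 85 °C behind a shield. After chilling, filtering and drying, I will add the aldehyde to CBr₄ (2 equivalents) and PPh₃ (4 equivalents) premixed in ice-cold dichloromethane, then stir for two hours at room temperature.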